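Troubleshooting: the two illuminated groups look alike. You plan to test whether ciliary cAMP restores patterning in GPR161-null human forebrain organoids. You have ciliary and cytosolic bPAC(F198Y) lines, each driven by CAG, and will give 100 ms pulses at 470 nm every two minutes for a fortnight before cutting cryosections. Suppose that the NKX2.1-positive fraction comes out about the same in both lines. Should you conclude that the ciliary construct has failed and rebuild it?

Likely fault: the comparison has no untreated group. Under this regimen, cytosolic bPAC also reduces ventral progenitors in GPR161-null forebrain organoids. Two working constructs can therefore give sections that look alike.

Check: grow the parental mutant without bPAC next to the cytosolic line, give both the full fortnight of pulses, and count NKX2.1-positive cells as a fraction of the total. If the cytosolic line falls below its parent, it is an active treatment.

Fix: keep dark cultures of both bPAC lines from the same differentiation. For each construct, calculate the dark fraction minus the lit fraction. F198Y retains a little activity in darkness, so this difference measures what the light adds.

Interpretation: a fall in the ciliary line shows that activating bPAC in cilia is sufficient to reduce ventral fate. It does not show that cAMP has to come from cilia. A similar fall in the cytosolic line does not establish that the constructs are equally potent.

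Action: keep the ciliary construct, and judge it against its own dark cultures before considering any recloning.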